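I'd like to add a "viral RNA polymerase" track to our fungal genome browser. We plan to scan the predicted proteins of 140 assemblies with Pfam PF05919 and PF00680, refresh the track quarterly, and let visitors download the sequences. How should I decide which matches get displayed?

You would be passing a profile's name on to whatever it matches. A profile recognises the sequences it was built from, including any that don't fit its name. The alignments behind these two have included relatives of reverse transcriptase (RT), such as the group II intron proteins found in fungal mitochondria. Your track could therefore display host proteins as viral RNA-dependent RNA polymerases (RdRps), even at a strict E-value.

Make a tree of each source alignment, and identify RdRp and RT groups from members of known function. Where both occur, build a profile from each and keep only hits with a higher RdRp bit score, holding back near ties. If your release is clean, skip the split. Either way, drop proteins with a strong BLAST match to RT, and display the others once they have two further kinds of support, such as a PalmScan RdRp core and a BLASTP bit score above 50 against a known RdRp.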